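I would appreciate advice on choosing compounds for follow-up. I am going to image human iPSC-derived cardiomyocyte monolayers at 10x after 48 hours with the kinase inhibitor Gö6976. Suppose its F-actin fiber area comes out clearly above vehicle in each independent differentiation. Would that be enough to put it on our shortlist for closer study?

That would be enough. The danger with low-magnification imaging of these cells lies in dismissing a compound that shows nothing, since moderate NPPA or NPPB induction can go unseen without qPCR. You would be acting on a reproducible positive result, and increased fiber area is a response that imaging does pick up with Gö6976.

Keep acquisition and segmentation settings consistent, compare against vehicle on the same plate, and report the effect for each differentiation. Describe it as an increase in fiber area, and add the compound to your shortlist.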